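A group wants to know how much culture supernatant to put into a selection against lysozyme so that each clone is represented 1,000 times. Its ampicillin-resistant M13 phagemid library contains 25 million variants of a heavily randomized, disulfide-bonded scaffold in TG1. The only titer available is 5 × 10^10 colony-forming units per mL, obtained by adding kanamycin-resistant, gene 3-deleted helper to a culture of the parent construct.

A volume V at titer c supplies cV/N copies of each of N equally abundant clones. The parent titer therefore suggests 0.5 mL, but only if the library produces equally well.

Titer is the accumulated output of the producer cells. In a library, some cells release phagemids encoding harmful variants. These may enter neighbors through F pili, letting a minority depress the whole culture. Superinfection yields can fall by several logs, and a thousandfold fall would leave one copy per clone in that 0.5 mL.

Reinfection is unproven and the evidence for collapse is narrow, so superinfect small parent, library and mixed cultures first. Independent producers would give a mixed titer near f × c(parent) + (1 − f) × c(library), where f is the parent fraction. A much lower value indicates suppression. If the library yields well, keep superinfection.

Otherwise, use producers without pili. These cannot be infected by helper either, which leads to the following procedure.

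1. Transform F-negative DH5alpha with helper DNA and make it electrocompetent.
2. Grow the TG1 library without helper and purify its plasmids.
3. Electroporate them into the helper-carrying cells. With T transformants, a clone is missed with probability exp(−T/N), so 75 million transformants retain about 95%. Much larger libraries could bottleneck here.
4. After recovery, grow overnight at 32°C in a non-baffled flask with 50 µg/mL ampicillin and 70 µg/mL kanamycin.
5. Pellet the cells and titer the supernatant on TG1. Expect 10^10 to 10^11 ampicillin-resistant units per mL and over 1,000-fold fewer kanamycin-resistant units.
6. Calculate V = 1,000N/c, which gives 0.25 to 2.5 mL across that range. Buffer, block and pan directly, skipping PEG as a precaution against aggregates.
7. Recover selected phagemids in TG1, purify their DNA and repeat from step 3.

Sequence before and after packaging to check representation. Folding and display need separate tests.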